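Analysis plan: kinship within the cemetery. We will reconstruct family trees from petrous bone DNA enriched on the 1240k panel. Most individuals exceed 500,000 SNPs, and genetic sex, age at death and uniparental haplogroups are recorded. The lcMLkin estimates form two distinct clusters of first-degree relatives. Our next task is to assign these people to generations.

A parent and child share one chromosome copy throughout the autosomes, whereas siblings share zero, one or two. We will check this in every first-degree pair before assigning generations, because lcMLkin can cluster a parent and child with siblings even at good coverage. Above 500,000 SNPs each, we will run GLIMPSE and ancIBD: segments over 12 cM should span nearly everything for parent and child, and about three quarters for siblings. Windowed mismatch rates should respectively stay near 0.75 times the unrelated average or switch among 0.5, 0.75 and 1. Agreeing checks will override the cluster. Otherwise, the type stays unresolved.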